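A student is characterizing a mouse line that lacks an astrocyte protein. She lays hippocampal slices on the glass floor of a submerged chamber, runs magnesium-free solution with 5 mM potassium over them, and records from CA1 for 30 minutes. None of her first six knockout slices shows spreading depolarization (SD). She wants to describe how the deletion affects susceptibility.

**1. What would be wrong with calling the knockout resistant?**

It would credit the gene with something the chamber can explain. With flow over the top alone, only about a fifth of ordinary mouse slices produce SD in an hour. Besides, zero events in n slices leaves a 95% upper bound near 3/n, here roughly half.

**2. What should she change?**

Above all, she should superfuse both sides, which raises the expected fraction to about four fifths, possibly through better oxygenation. She should also move to CA3, because only about half of SDs reach CA1, and record for 60 minutes, because first events take around 35. The evidence for these figures is narrow, so she should interleave wild-type littermates to establish her own baseline.

**3. Could spare slices from young rats serve as her positive control?**

No. Submerged rat slices give seizure-like events about three times in four, but little or no SD, even at three weeks with flow on both sides. She needs wild-type mouse tissue to show that the rig supports SD.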